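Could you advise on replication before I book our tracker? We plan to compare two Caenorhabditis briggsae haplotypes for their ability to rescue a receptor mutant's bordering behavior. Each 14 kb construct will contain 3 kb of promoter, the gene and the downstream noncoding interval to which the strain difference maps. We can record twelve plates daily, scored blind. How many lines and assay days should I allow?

Any number I give assumes that these constructs can rescue, and their ends were chosen from where the haplotypes differ. That criterion overlooks everything both versions need equally. If such DNA lies outside your 14 kb, both constructs could fail alike. More replicates would then make you increasingly confident of the false conclusion that the haplotypes are equivalent.

The region needed for rescue can greatly exceed the region mapped. This holds at one C. elegans locus, probably owing to distant enhancers or an effect on silencing, and it merits checking in your species before a long booking.

Schedule a pilot with overlapping fosmids providing 25–40 kb on both sides, at about 10 ng/µL each. With two fosmids you have five groups: the pair, each alone, the matching compact construct and marker alone. Three lines per group and three assays per line make 45 plates, so allow about five days with wild-type controls, spreading groups across days. If the compact construct rescues fully, keep it. If only the pair does, trim to a span that still works and build both haplotypes in that. Then use the variation among rescuing lines to size the main comparison.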